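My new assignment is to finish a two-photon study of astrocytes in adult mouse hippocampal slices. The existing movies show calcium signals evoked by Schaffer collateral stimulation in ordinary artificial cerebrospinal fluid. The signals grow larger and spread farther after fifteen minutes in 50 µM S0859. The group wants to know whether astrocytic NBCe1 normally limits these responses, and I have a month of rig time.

Most people would start by imaging pH to show that the drug reached its target. I could see a pH change and still have the mechanism wrong. S0859 at this concentration can quickly silence postsynaptic GABA-A receptors while excitation carries on, so the astrocytes might just be reporting a disinhibited circuit.

I'll spend the first week patching pyramidal cells, because the limited culture evidence doesn't tell me the potency in slices. I need isoguvacine responses in tetrodotoxin before, during and after a fifteen-minute exposure, with internal chloride set and pH heavily buffered. Fitting I = g(V − E_GABA) across voltages separates conductance from driving force. If 1 − g_drug/g_baseline exceeds vehicle rundown, I'll repeat the imaging with gabazine adjusted to the same block. Similar growth of the signals would make disinhibition a viable explanation.

I should also arrange astrocytic NBCe1 knockdown now and verify it by pH recovery. I'll name the transporter only if that enlarges the signals with neuronal GABA-A conductance preserved. Until then, I have a drug effect with two possible causes.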